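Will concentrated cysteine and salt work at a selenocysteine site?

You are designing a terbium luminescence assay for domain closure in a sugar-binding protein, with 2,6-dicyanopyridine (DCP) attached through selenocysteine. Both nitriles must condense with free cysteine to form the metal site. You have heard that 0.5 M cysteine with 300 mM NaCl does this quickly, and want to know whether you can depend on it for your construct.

Most people would first try something gentler, such as 10 mM cysteine overnight. On DCP-tagged GB1, that yields unchanged starting material without salt and stops at one converted nitrile with 300 mM NaCl.

The concentrated recipe is a sound choice. It takes both nitriles to product on GB1 in 30 minutes, and leaves very little unfinished tag on ERp29 or maltose binding protein, selenocysteine sites included. Its amounts are enough for those proteins, if conceivably more than they need. How much the salt contributes at your site is harder to predict, but a mass measurement will tell you directly whether the reaction has finished.

Remove free DCP reagent by exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl. Keeping that buffer and salt, bring the sample to 50 µM protein, 0.5 M cysteine and 10 mM TCEP to avoid cystine deposits. Restore the pH to 7.5 and incubate for half an hour at 25 °C.

Use this recipe on your first batch, and take it to the terbium assay once intact mass confirms two additions totalling 208 Da.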